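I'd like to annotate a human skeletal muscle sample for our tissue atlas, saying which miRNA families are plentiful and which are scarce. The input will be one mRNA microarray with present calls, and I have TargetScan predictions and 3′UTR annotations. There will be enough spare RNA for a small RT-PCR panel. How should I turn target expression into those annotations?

You are asking one indirect signal to identify both extremes of a quantity. Where the signal is inhibition, the extremes aren't equally visible. Plenty of inhibitor can leave a mark, but all amounts too small to act leave the same blank.

In your sample, many families with ordinary target levels are probably in that blank range already. It would be natural to call those with the highest targets the scarcest, yet such sets tend to have long, GC-poor 3′UTRs and may be high because of the kinds of genes they contain. Your atlas would then assert a scarcity that the array can't establish.

Annotate in one direction. Lowered targets suggest a plentiful miRNA, while raised and unshifted targets go with similar miRNA abundance.

Keep the present genes and the seed families with more than 50 expressed conserved targets, using all expressed predicted targets as background. Test for lowering with one-sided Wilcoxon and Welch tests on log expression. Also divide each family's number of targets below the background median by the number above it. Shortlist families supported by at least two methods, taking p < 0.1 for the tests and a similar number of top ratios. Mark these as candidates and everything else as "no detected repression". Reserve "scarce" for miRNAs that your RT-PCR panel shows to be so.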